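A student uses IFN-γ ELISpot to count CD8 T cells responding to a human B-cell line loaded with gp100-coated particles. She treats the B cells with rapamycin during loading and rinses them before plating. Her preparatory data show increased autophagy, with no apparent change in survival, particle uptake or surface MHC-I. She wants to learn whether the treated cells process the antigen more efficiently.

1. Which result should she prepare for?

She should prepare for fewer spots. Despite rinsing and reassuring checks, rapamycin can depress responses even to peptide needing no processing. The evidence is sparse, so she should run a pilot.

2. Why are particle wells insufficient, and what fixes this?

They mix processing with general suppression. She should add response-matched, subsaturating minimal-peptide wells and test ln(particle fold change) − ln(peptide fold change) across experiments, taking each change against vehicle.

3. When can she infer altered processing?

She can when that difference departs from zero and uptake cannot explain it, assuming suppression scales both arms equally.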